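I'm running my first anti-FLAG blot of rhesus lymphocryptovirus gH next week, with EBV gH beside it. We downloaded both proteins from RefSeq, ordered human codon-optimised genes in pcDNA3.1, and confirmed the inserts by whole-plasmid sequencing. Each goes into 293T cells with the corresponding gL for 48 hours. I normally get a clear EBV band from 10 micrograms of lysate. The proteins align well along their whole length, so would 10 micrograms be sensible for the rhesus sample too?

At that load, expect a far weaker rhesus band. The most useful change is to replace the construct with one based on the resequenced gene.

RefSeq rhesus gH contains a likely assembly error around codon 614. Three surplus bases lengthen the protein by one residue and alter its neighbours, eliminating a cysteine and introducing a proline. The product is full length and looks well conserved, yet expresses very poorly. Your plasmid sequencing could not detect this, because the design contains the same error. Extra lysate would only give you more of a defective protein.

I would work in this order.

1. Trace both records to their original submissions, and do not count those as second opinions.
2. Download independently determined sequences, including the long-read genome from the same rhesus virus strain. Where none is available, sequence the gene from source DNA.
3. Put the old and new translations into an alignment with several related gH proteins. Read it residue by residue, whatever the identity score says.
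4. Mark mismatches clustered beside gaps, missing conserved cysteines and new prolines. Check the native DNA at those sites for a brief departure from the reading frame.
5. Order the version that both the independent reads and conservation support. Keep the rest of your plasmid unchanged, and save the old one as a control.
6. Express both rhesus versions and EBV gH together, in separate wells with the appropriate gL.
7. Load 10, 5 and 2.5 micrograms of each lysate. Divide unsaturated FLAG signals by the total protein stain for each lane.

Recovery after that single replacement assigns the deficit to the disputed segment. Without recovery, look at transfection, gL levels, solubility and true biological differences.

I cannot give you a dependable fold change or promise parity with EBV, so let the dilutions set your final load. Misfolding through a lost disulfide is plausible, but remains untested.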